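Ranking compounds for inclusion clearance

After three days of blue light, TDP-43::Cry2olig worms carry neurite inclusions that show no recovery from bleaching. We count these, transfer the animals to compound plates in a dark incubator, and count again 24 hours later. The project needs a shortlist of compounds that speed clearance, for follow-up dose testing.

1. Measure untreated lifetime first. Inclusions still immobile at six hours may vanish unaided around twelve, so inactive compounds could look effective overnight. Other groups' findings vary, so verify this locally.
2. Sample fresh vehicle-treated cohorts at 0, 1, 6, 12, 16 and 24 hours, because reimaging can trigger clustering. Subtract never-illuminated counts and normalize to time zero.
3. Rank compounds against simultaneous vehicle controls at the latest time those retain nearly all their inclusions. Once control fluorescence is mainly nuclear again, faster clearance cannot be distinguished.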